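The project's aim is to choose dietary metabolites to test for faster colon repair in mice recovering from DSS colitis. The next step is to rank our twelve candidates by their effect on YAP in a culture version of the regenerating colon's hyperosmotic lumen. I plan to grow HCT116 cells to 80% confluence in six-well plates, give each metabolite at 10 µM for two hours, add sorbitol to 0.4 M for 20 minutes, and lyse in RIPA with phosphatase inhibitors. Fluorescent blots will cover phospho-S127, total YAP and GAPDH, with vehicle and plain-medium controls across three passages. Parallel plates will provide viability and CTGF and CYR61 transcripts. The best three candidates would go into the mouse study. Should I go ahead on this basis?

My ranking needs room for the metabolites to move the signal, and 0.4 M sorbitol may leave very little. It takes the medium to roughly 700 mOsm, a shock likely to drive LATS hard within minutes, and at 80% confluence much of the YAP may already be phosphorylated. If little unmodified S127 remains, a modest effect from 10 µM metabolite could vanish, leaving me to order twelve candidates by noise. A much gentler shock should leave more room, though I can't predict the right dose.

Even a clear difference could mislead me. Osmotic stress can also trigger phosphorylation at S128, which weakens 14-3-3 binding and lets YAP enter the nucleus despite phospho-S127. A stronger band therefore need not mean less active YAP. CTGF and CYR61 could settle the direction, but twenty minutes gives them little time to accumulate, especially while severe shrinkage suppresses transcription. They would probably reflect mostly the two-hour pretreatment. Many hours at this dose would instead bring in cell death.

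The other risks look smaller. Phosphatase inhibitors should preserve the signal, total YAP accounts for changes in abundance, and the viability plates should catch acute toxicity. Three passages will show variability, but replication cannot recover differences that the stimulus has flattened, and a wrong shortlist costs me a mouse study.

Room in the assay is not enough to choose a dose, however. I am modelling a tissue, so I should ask what that tissue experiences and whether gentler stress even acts in the same direction. Neither answer follows from first principles. Experimental measurements suggest that the recovering colon gains roughly 100 mOsm/kg, and that a matching 0.1 M sorbitol can reduce YAP phosphorylation although stronger shocks increase it. Raising the dose to get a clearer signal could thus reverse the biology. This rests on slender evidence and has not held uniformly across labs, so I must verify it here.

I'll hold the screen for a vehicle-only series at 0, 0.05, 0.1, 0.2 and 0.4 M, looking at 20 minutes for phospho-S127 to dip below the plain-medium value before climbing. If it does, I'll run the twelve at 0.1 M, even if the effect is modest, and rank them on later CTGF and CYR61 induction with the blots as support.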